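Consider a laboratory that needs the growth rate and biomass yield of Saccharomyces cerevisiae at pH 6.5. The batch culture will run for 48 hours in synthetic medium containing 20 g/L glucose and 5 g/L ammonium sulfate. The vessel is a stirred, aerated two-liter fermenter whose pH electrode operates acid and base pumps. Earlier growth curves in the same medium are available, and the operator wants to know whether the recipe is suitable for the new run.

A hasty assessment would reject this recipe on the grounds that ammonium cultures turn acidic. Reformulating it would change the cells' nitrogen nutrition and weaken the comparison with earlier curves, with nothing gained.

The concern is real in flasks and plates that cannot be titrated. There, ammonium consumption takes the medium to around pH 3.4. Replacing all the ammonium with urea raises pH and can markedly slow growth, while even about 35 mM citrate-phosphate causes a long lag at neutrality. Such cultures are best given 2.5 g/L each of ammonium sulfate and urea, whose effects largely cancel, together with very dilute buffer.

In this vessel, however, the electrode operates dosing pumps. Acid is neutralized as the cells release it, so it cannot accumulate. The ordinary recipe is suitable, and the run proceeds as usual.

1. Prepare and sterilize medium containing 1.7 g/L yeast nitrogen base without amino acids or ammonium sulfate, 5 g/L ammonium sulfate, 20 g/L glucose and any required supplements. No urea or extra buffer is needed.
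2. Calibrate the electrode with pH 4 and pH 7 standards before sterilizing the vessel. Afterward, check it against a sample read on a separate meter.
3. Connect the titrants, using potassium or sodium hydroxide as the base, and set the controller to 6.5. Let temperature, aeration and pH settle before inoculating.
4. Sample regularly for optical density, and record the volumes added and withdrawn. Confirm pH independently midway and at harvest.
5. Obtain the specific growth rate from the slope of the natural logarithm of optical density against time during exponential growth.
6. Calculate yield as grams of dry biomass formed per gram of glucose consumed, allowing for volume changes.

Provided that the log and the independent readings stay near the set point, both results can be reported as values at pH 6.5.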